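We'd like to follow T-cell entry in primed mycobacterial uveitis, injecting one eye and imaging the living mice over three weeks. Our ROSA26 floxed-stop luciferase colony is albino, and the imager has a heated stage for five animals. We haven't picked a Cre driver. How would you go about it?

People often worry about pigment absorbing the light, but your albino stock takes care of that, provided that the Cre line is also bred onto an albino background.

Picking a driver by cell type does assume that those cells will outshine nearby tissue. That can fail when the same driver lights up the surroundings strongly enough to bury the difference. This may be why S100A8-Cre misses neutrophil-rich uveitis in living mice, where LysM-Cre is the better choice.

You, however, want T cells, and in this very model the conventional driver, Lck-Cre, tracks them in the intact animal. Go ahead with it, and include day 7, when the signal should peak. Follow the ordinary routine: take a baseline, give luciferin ten minutes beforehand, and average three or four five-minute exposures. Report the difference between eyes divided by head fur flux.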